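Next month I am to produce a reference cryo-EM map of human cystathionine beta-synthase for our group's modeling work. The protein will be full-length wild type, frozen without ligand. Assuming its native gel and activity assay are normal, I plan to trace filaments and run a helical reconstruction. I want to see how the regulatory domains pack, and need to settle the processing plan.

When would I distrust that plan? I would worry if a substitution lay at or near the contact between dimers and normal biochemistry were my reason for expecting filaments. P422L can look normal in those assays and still give just dimers and occasional tetramers on ligand-free grids. For such a protein I would image it beside wild type, with and without ligand, before choosing a picker.

My protein is full-length wild type. Its interface is unaltered, and it forms ordered filaments on grids without ligand. My expectation rests on that behavior, and the gel and assay simply check the preparation. The ordinary workflow fits.

1. I will confirm that the protein is intact and active, then freeze grids in our ligand-free buffer.
2. During routine grid selection, I will look for thin ice and well-separated filaments, and collect movies in those areas.
3. I will correct motion, estimate the contrast transfer function and discard poor micrographs.
4. I will tune the filament tracer on a small subset, check that its paths follow the filament axes, and run it on the full set.
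5. I will extract overlapping segments in boxes spanning several repeats, then use two-dimensional classification to remove crossings, contaminants and badly bent segments.
6. I will build an initial map, estimate rise and twist from it, and refine with helical symmetry, checking that the parameters converge and the density looks like protein.
7. I will assess resolution with independent half-maps, keeping segments from each filament in the same half. If flexibility blurs the regulatory domains, I will refine locally around the central repeats before fitting the model.

Nothing here calls for an extra comparison screen or a separate search for free dimers. I will book the collection and set up filament tracing and helical reconstruction as planned.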